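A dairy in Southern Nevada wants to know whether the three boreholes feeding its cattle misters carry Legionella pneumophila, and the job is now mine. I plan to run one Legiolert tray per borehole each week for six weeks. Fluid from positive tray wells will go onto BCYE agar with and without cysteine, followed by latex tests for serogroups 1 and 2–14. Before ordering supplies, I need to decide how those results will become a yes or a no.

The "no" needs more than I have planned. In Legiolert-enriched groundwater from this region, some wells containing L. pneumophila give slow, sparse growth without cysteine and react with neither latex reagent. Most positive trays confirm normally, but rejecting the rest on those two tests would lose true positives.

I therefore need species-specific mip qPCR, which depends on neither trait. I will run it on the well fluid itself, since isolating colonies adds at least two days for little gain.

My preparation will be to spin 1 mL from a large positive well at 13,000 × g for 2 minutes, resuspend in 200 µL molecular-grade water and heat at 95°C for 10 minutes. Each reaction gets 1 µL of that, 5 µL SsoAdvanced Probes Supermix, 0.4 µL of each primer, 0.25 µL of 20 µM probe and water to 10 µL. If one well does not confirm, I will test more before calling the tray false.

I am ordering the mip reagents now. Any dairy sample that grows without cysteine or fails latex goes down as presumptive L. pneumophila until qPCR settles it.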